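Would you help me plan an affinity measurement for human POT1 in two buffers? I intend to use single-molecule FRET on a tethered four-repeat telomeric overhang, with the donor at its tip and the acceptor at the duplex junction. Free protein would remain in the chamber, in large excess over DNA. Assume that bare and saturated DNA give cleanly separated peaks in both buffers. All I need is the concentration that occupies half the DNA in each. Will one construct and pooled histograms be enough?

Yes. Extra label positions earn their cost when the question is how far a bound overhang moves. For human POT1 on four repeats, placing the acceptor 4.5 base pairs inside the duplex roughly doubles the largest upward swings, and you have to read individual traces because the histogram looks static. Your measurement depends only on telling bound DNA from bare DNA, and your separated peaks do that. A complex counts as bound whether or not it moves.

1. Record bare DNA in each buffer. This fixes the position and width of the unbound peak under the conditions you will use.

2. Record DNA with saturating POT1 in each buffer to define the bound peak.

3. Prepare about eight to ten protein concentrations, spaced two- to three-fold apart and running from little binding to saturation. Let each reach equilibrium, and leave the free protein in place during imaging.

4. Collect short movies from several fields at every concentration. Subtract background, correct for donor leakage, and exclude molecules without an active acceptor, since they would otherwise inflate the low-FRET population.

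5. Calculate E = IA/(IA + ID), where IA and ID are the corrected acceptor and donor intensities. Pool the same number of early frames from each molecule so that long-lived dyes get no extra weight.

6. Fit each histogram as a mixture of your two reference distributions. The bound fraction is the bound area divided by the total area.

7. Plot that fraction against protein concentration and read off the midpoint from a fitted binding curve. Four repeats can hold two POT1 molecules, so describe the midpoint as an apparent affinity.

Order just the junction-labeled construct, run independent titrations in both buffers, and compare their midpoints.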